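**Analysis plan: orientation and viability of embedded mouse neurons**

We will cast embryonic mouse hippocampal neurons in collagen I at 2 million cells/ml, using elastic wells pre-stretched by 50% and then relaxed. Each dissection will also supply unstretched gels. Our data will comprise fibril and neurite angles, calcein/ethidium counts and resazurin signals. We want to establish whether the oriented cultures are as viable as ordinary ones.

The primary endpoint will be survival on day 3, assessed by both staining and resazurin. Two-hour counts will not qualify a batch. When this stretch is held for 30 minutes at room temperature, most neurons score as live at two hours even though few last three days.

Wells will accordingly be relaxed at about five minutes, which preserves the neurons and orients fibrils and neurites. Medium will follow 30 minutes of gelation at 37 °C. Each actual hold will be logged, and longer holds will be reported separately, since survival between five and 30 minutes is not established.

Day 3 live counts and metabolic signals will each be divided by those of unstretched gels from the same dissection, held for five minutes only. A reference that waited longer could mask a loss, because the wait itself may be harmful.

Labelled fibrils will be imaged just before relaxation and after setting. We will accept the timing if short fibrils are present beforehand, finish aligned without buckling, and day 3 survival is comparable to the reference.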